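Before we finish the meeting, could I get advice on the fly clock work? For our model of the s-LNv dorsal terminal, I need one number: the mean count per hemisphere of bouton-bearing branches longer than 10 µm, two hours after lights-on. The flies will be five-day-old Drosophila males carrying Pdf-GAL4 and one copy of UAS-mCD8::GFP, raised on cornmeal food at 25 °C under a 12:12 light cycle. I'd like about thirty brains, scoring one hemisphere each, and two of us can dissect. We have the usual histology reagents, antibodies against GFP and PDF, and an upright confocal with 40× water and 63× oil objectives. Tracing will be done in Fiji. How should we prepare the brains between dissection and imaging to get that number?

The obvious route is a fixed, immunostained whole mount, so I want to see whether a branch could be lost, gained or resized along the way. The terminal remodels over the day, and thirty brains left waiting in saline could drift from their morning state. With two of us taking a typical few minutes per brain, though, we can finish within about an hour centred on the target time, fixing each as it comes out. Imaging them live would spread the sampling over hours.

Fixation could bead thin neurites and create false boutons, but prompt formaldehyde fixation generally preserves arbors at this scale. Detergent could then extract some membrane GFP, and one copy may leave fine shafts dim. Crosslinking retains most of the protein, however, and anti-GFP amplifies it. PDF sits in vesicles and would leave gaps along a branch, so I would trace on GFP and use PDF to confirm the terminal's identity. The large LNvs also express the driver, but they project to the optic lobes and should not add dorsal branches.

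Mounting matters more, because shrinkage or squashing could move branches across the 10 µm cutoff. Solvent dehydration is unnecessary for an arbor this close to the surface, and a supported coverslip avoids compression. Glycerol may change dimensions slightly, but I see no reason to expect much effect on the count. Finally, a flat projection would shorten branches running in depth, whereas tracing through the stack preserves their length.

I am fairly confident the standard preparation is right. I would fix each brain immediately in 4% paraformaldehyde for about 25 minutes at room temperature, wash in PBS with 0.3% Triton, block, and stain for GFP and PDF overnight at 4 °C, followed by washes and fluorescent secondaries. I would then equilibrate in glycerol antifade, mount posterior side up with spacers under the coverslip, and collect 63× oil stacks for tracing in three dimensions.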